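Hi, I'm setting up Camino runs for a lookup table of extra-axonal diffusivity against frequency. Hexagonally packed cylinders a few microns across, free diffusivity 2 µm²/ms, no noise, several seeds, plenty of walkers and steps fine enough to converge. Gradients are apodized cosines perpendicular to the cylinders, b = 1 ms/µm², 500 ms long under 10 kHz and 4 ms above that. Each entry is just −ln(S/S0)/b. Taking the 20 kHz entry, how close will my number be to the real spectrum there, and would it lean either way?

An oscillating gradient measures the diffusion spectrum averaged over the waveform's encoding power, which for an apodized cosine is a narrow peak whose width is about one over the duration. At 20 kHz, 4 ms holds 80 cycles and gives a width of roughly 250 Hz, or 500 Hz if it is split into two lobes.

That is far broader than your 500 ms peak, but still only 1 to 2.5% of the centre frequency, and it would matter only if the spectrum bent sharply within that window. Here molecules move roughly 0.4 µm per period, small against the cylinders, so diffusivity is creeping smoothly towards 2 µm²/ms, with a deficit falling approximately as the inverse square root of frequency. The slope cancels across the nearly symmetric peak, and the remaining curvature and sidelobes should contribute of order 0.1% or less. Changing duration at 10 kHz shouldn't leave a meaningful step either.

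Taking −ln(S/S0)/b also assumes Gaussian phases, which is a good approximation when each walker accumulates phase over so many cycles and samples several microns of the pore space.

Your 20 kHz entry should therefore match the real spectrum to within about 1%, and probably better. Any lean would be very slightly low, from the concave spectrum and residual kurtosis, and likely smaller than your scatter between seeds. You can use the value as it stands.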